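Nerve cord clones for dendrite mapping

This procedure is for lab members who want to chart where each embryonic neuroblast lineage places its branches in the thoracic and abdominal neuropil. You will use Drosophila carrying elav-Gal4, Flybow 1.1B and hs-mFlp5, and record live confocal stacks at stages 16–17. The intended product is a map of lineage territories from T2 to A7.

1. Set up two one-hour egg collections. Early shocking alone undersamples the late-delaminating NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4, so a later group is needed.
2. After collection, keep one at 25°C for 2.5 hours and the other for 6 hours, to reach stages 5–8 and stage 11 respectively.
3. Seal the plates and shock each group once in 37°C water for 28 minutes to induce the flipase.
4. Cool to 14.5°C for 16–18 hours (early) or 20 hours (late), then return to 25°C for 5.5 or 2 hours respectively. This reaches imaging age, though other schedules may serve equally well.
5. Name clones using DiI references, because early lineages usually lack their first-born cells in both groups.

Why do these gaps arise? The favoured explanation is that recombination follows delamination, often after the neuroblast's first division. Alternatively, the flipase may act during a delayed, limited window that favours dividing cells. The cause is unsettled, but the late group supplies the six lineages regardless, so always run both for this map.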